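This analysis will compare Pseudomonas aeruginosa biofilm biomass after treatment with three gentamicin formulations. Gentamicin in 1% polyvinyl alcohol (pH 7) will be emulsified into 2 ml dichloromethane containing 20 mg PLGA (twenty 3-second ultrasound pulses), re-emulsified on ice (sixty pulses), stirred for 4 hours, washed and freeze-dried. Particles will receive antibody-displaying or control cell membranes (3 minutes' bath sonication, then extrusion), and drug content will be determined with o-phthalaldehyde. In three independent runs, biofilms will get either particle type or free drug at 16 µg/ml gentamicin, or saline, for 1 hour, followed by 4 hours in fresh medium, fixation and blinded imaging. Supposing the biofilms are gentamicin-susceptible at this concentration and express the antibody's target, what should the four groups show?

Biomass imaging responds to material still attached after treatment and washing. Killed cells and matrix can remain, so it will understate killing. However, the four hours in fresh medium let unaffected biofilms grow while inhibited ones stall or shed cells. Given susceptibility, residual material should narrow the differences without erasing them.

Processing might inactivate or trap the drug, but gentamicin is a small, very stable aminoglycoside with no folded structure for dichloromethane or ultrasound to disrupt. Losses during washing are accounted for by dosing on measured content. Some drug will remain inside the PLGA, although hydrophilic cargo typically shows a substantial early burst, and a membrane coat slows release without sealing it in.

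The dose measurement also deserves thought, because o-phthalaldehyde responds to primary amines, including those in membrane proteins and lipids. With low loading and a heavy coat, this could appreciably overstate gentamicin, so the appropriate assay blank is drug-free coated particles. Any such error would affect both particle types similarly and could not create a targeting advantage.

The decisive step is the medium change. Free drug and unbound particles are largely removed after one hour, whereas antibody-bound particles stay and release gentamicin beside the bacteria for four more hours. If targeting were absent, the two particle groups would look alike.

The likeliest result is the most biomass with saline, the least with antibody-displaying particles, and intermediate amounts with free gentamicin and control particles. Control particles may do no better than free drug, or somewhat worse, because they release only part of their load before removal. Complete clearance is unlikely. The gap between the two particle groups is the cleanest evidence of targeting, while the margin over free drug is less certain because it depends on retention and release rate.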